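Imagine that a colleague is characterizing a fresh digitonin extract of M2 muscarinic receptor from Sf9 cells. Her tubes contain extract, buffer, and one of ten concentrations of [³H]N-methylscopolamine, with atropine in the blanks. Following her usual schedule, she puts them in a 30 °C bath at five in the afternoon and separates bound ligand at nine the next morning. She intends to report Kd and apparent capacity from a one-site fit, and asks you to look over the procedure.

Her procedure is sound. Timing causes trouble with this ligand and preparation when tubes are read early, since binding at 30 °C peaks at around 20 minutes and then drops markedly. From 9 to 21 hours, however, it holds steady. Five in the afternoon to nine in the morning is 16 hours, comfortably inside that window, and her tubes contain no allosteric modulator to slow equilibration. She should keep her schedule, fit the curve, and report Kd and apparent capacity as she intended.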